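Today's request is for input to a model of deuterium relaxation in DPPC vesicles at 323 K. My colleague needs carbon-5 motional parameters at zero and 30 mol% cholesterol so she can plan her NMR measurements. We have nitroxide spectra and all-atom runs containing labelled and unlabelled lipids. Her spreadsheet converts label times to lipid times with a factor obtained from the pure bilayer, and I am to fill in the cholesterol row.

That conversion factor was calibrated without cholesterol. In simulated fluid DPPC, the sterol can roughly double an upper-chain nitroxide's correlation time while the host segment gains order and keeps about the same time. Reusing the factor could make her input twice too long. I can't repair this with a fixed-diffusion cone model either, because it shortens the time by ignoring the slower diffusion that offsets confinement.

I'll get both rows directly from the unlabelled lipids. At sn-2 carbon 5, I'll normalise the cross product of the C–H bonds to obtain u, then average C(t) = ⟨P2(u(0)·u(t))⟩ over lipids and time origins. Once it plateaus, I can fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² and tabulate S separately from wτ1 + (1 − w)τ2.

Those values describe the segment. Deuterium relaxation follows individual bonds, whose times can shorten with cholesterol, so her rate predictions need their own C–H correlation functions. Other groups report mixed behaviour, so I'll ask her to test these predictions against her first measurements.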